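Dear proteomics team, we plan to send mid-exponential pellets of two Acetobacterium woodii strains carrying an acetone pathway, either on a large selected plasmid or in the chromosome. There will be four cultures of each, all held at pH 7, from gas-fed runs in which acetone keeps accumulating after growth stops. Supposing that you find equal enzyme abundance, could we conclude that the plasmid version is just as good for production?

Dear colleagues, differences in acidity can distort such comparisons, but your common pH setpoint removes that concern. We are less comfortable with measuring cells in one state to certify their performance in another. Protein composition shifts as growth ends, and it needn't shift alike in two strains. Since some of your acetone is made after that transition, a tie beforehand could lead you to adopt the poorer producer.

In gas-fed clostridia, strains with similar early enzyme levels can diverge by stationary phase, with plasmid-borne expression dropping in spite of selection. The data are sparse and the drop is unexplained, so for Acetobacterium this is only a suspicion.

To settle it, please send pellets from both early exponential phase and the start of each strain's plateau, keeping the gas on. We'll report nanograms of enzyme per microgram of soluble protein and divide late by early. Fading should show as a ratio clearly below one. If you can send only one set, make it the plateau set, and let final acetone titers decide should they contradict our ranking.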